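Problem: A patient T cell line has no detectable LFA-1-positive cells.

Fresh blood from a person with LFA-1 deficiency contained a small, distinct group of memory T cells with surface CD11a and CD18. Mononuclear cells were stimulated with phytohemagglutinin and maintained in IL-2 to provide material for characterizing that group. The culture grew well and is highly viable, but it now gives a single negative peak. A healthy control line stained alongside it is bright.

Most people first repeat the stain, then restart the culture with stronger stimulation or sorted positive cells. The bright control already argues against a staining fault, and a new culture will probably disappoint too.

Likely cause: Revertant memory cells can persist in the patient yet fail to proliferate with either phytohemagglutinin or CD3/CD28. Deficient T cells respond normally and swamp them. Purifying cells that cannot divide does not make them expandable.

The final positive fraction is fR / (fR + (1 − f)D), where f is the initial fraction among T cells and R and D are the net fold expansions of revertant and deficient cells. A nondividing 1% falls to about 0.02% when the rest expand 50-fold, and lower if some die.

Remedy:

1. Go back to uncultured blood. This matters most. Measure positives within naive and memory subsets, including CD4, CD8 and γδ cells, as the lineage differs between patients.
2. Sequence freshly sorted positive and negative fractions, checking for both a restored normal sequence and a second change that repairs the reading frame.
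3. Scale functional assays down so that they can use uncultured cells.
4. Before trying another line, estimate R and D from counts in a small division-dye assay. Gate the two populations separately, with matched memory subsets and a healthy donor for comparison.
5. Acquire enough events from the existing line to distinguish rare positives from background. If it is negative, keep it as deficient material, but never cite it as evidence against mosaicism.
6. Correct the mutation in that line if you need a renewable supply of matched positive cells.

Limits: The evidence comes from few patients, and other protocols may lose revertants at different rates. Revertants may persist or increase if they include naive cells or if the repaired gene is needed for growth in culture.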